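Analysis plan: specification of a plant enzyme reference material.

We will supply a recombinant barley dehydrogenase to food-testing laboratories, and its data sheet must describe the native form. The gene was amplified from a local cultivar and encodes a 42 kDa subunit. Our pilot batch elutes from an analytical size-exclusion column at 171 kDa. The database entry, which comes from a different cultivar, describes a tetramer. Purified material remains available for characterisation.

The pilot value will be recorded as an apparent mass. Its agreement with the database will not establish stoichiometry, because shape and dilution can make a larger assembly elute at the tetramer position.

We will first align our construct with the database sequence and flag every cysteine gained or lost, since one can alter assembly. Reducing and non-reducing SDS-PAGE will test for linked chains. If they are present, all native measurements will be made with and without DTT. We do not know whether this enzyme is affected.

The primary outcome will be the mass of each species divided by 42 kDa. We will use native mass spectrometry in ammonium acetate at 0.2, 2 and 20 µM, treating abundances as relative, and mass photometry near 100 nM, both immediately and an hour after dilution. The methods will be compared at their closest concentrations.

Shifting proportions will be interpreted as equilibrium, and an unchanging mixture as possible covalent or kinetic trapping. The data sheet will list each species with concentration, buffer, redox state and variant. Direct measurements will take precedence over the annotation.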